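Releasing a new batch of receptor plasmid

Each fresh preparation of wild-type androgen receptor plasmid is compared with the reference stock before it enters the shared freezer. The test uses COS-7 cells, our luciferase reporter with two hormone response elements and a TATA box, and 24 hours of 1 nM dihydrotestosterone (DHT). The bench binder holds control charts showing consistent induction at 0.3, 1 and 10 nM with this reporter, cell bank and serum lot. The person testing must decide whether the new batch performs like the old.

Run the usual side-by-side test at 1 nM and judge it against the control chart.

A dose this low needs reconsidering when it has been inferred from receptor affinity or from a bright 10 nM result. Promoters differ greatly in their hormone requirements, and natural PSA can remain almost off at 1 nM in COS-7 cells despite strong induction at 10 nM. Here, the binder already documents a response at 1 nM for our tandem-element reporter under current conditions, so nothing is being extrapolated.

1. Confirm the new plasmid's identity and concentration. An error in either would make the functional comparison misleading.
2. Transfect equal amounts of new and reference plasmid on one plate, using a shared reporter mix. Receptor level affects the response, so the DNA inputs must match.
3. Treat triplicate wells of each with vehicle or 1 nM DHT for 24 hours, keeping the solvent constant. These are the conditions to which the chart applies.
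4. Subtract the blank and divide each batch's mean DHT signal by its mean vehicle signal. Inspect the vehicle signals too, because raised background alone can shrink fold induction.
5. Check that the reference falls within its charted limits. Experience with reporter sensitivity varies between labs, and this verifies it in your hands on the day. Repeat the plate if the reference fails.
6. Calculate 100 × (new / reference − 1) for the vehicle signals and for the DHT signals. Recording both reveals differences that a fold value can conceal.
7. Release the batch if it meets the usual limits in independent repeat transfections. Repeating separates a poor preparation from a poor transfection.

No extra dose finding is needed for this test. Establish a new chart when the promoter, cells, serum, ligand or receptor input changes, because the existing one supports only the conditions it records.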